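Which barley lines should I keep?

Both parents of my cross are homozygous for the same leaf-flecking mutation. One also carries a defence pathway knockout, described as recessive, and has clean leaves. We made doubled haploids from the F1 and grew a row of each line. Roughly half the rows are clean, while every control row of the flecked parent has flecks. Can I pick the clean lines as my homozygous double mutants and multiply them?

Yes, that is the right reading of this population.

Selecting by appearance becomes misleading when a family contains heterozygotes and one copy of the suppressor is enough to prevent lesions. Even a mutation known as recessive can do this, as sid2 does in Arabidopsis atips1. In a selfed family of that kind, two thirds of the clean plants are heterozygous, and lesions return among their offspring.

Your lines are doubled haploids, so each has either two knockout copies or none. There is no heterozygous class, and dominance cannot affect the result. All the lines carry the flecking mutation, and half should inherit the knockout, giving the 1:1 ratio you describe. Your reliably flecked controls also make it unlikely that whole rows simply escaped.

Score the rows at the same age as the controls, choose those that stay uniformly clean, and confirm your selections with your usual marker before multiplying them. They should breed true. You do not need an extra generation to find out how heterozygotes behave.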